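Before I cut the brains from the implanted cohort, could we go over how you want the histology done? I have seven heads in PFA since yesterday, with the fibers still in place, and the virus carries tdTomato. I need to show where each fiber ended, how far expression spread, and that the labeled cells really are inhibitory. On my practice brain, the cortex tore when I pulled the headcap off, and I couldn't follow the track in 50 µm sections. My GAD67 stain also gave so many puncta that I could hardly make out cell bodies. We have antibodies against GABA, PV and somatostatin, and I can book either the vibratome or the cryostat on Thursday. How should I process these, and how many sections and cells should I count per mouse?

Book the vibratome, and give the heads about 48 hours total in PFA at 4°C before moving them to PBS. Fixing with the fibers in preserves the tracks. Remove the skull from underneath, free the dura, and ease the brain off along the fiber axis rather than prying off the cap.

Embed in 3 to 4% agarose and cut 50 µm sections parallel to the fibers, keeping every section in order across three series. The cryostat is better if the tissue is fragile, but first let the brains sink in 30% sucrose, usually two to three days.

Mount one series with DAPI and map native tdTomato spread onto an atlas at fixed exposure. The tip is the deepest point of the track, so check neighboring sections.

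Use GABA for identity, since GAD67 heavily labels terminals. Test it on practice tissue first, around 1:500 to 1:1000 with a green or far-red secondary, because some GABA antibodies need glutaraldehyde fixation. Stain the third series for PV and somatostatin. These are your fallback, but they miss roughly 30% of interneurons, so unstained cells aren't necessarily excitatory.

Count 100 to 200 tdTomato cells per mouse across three or four sections, using confocal images near the tip. Select cells before viewing the marker channel, stay within the depth of antibody penetration, and report the percentage double-labeled per mouse.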